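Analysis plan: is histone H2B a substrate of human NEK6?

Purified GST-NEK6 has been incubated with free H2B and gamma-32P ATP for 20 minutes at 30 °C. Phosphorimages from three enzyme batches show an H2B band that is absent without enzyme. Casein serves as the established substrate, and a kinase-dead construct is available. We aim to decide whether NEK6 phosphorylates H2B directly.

The primary comparison will be cleaved against mock-treated enzyme from the same batch. GST preparations can show broadened specificity with normal activity on established substrates. Replication, casein labelling, a silent kinase-dead construct and other GST-based reports therefore cannot assign the band to NEK6 itself.

After removing GST and protease, we will verify cleavage and integrity by gel staining. Both halves and a His-tagged NEK6 will be titrated on H2B and casein at matched molarities, times and exposures. The outcome is background-corrected H2B signal divided by background-corrected casein signal, within the linear range. Nucleosomes will also be tested, as will any kinase known to modify the same site.

Comparable ratios with an inactive mutant will be reported as direct phosphorylation in vitro, with relative efficiency. Selective loss of H2B labelling will be reported as dependent on the tagged preparation. Loss of both signals will prompt a check for enzyme damage.

Evidence for such tag effects is limited to one kinase, so we presume no outcome. Negative findings will apply only to this assay, and no cellular role will be inferred.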